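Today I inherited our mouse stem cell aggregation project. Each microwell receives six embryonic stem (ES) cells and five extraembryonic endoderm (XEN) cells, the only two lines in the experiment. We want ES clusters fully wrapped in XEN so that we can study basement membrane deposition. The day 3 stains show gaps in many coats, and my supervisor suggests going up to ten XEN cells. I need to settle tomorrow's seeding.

I'll raise XEN to ten and score coat continuity as usual. Extra XEN can cause trouble when trophoblast stem cells also need to attach to ES, because XEN binds more strongly and can cover the surface first. Labs have had mixed results with that effect, so anyone adding trophoblast should check it by titration. My wells contain only ES and XEN, which leaves no partner to exclude. Complete enclosure is exactly what we want. I'll keep a few wells at five and confirm on day 3 that the gaps close.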